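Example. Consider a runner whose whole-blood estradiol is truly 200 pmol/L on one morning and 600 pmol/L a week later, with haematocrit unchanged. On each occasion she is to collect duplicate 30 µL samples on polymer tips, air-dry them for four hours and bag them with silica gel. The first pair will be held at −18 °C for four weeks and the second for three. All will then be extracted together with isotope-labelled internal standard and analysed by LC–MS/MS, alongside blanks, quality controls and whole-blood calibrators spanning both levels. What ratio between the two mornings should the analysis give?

The tips collect about 6 and 18 fmol of estradiol. These small amounts demand a sensitive method, but the calibrators, blanks and quality controls will show whether the lower level is quantifiable.

Degradation before extraction deserves consideration because the internal standard cannot correct it. Air exposure could oxidise a little estradiol, and red-cell enzymes can interconvert estrone and estradiol while the blood remains wet. Drying soon curbs that activity, however, and both pairs receive the same treatment. Silica gel removes water without touching the sample, and estradiol is too involatile to migrate into it or the bag. Only the extra freezer week differs. Shifting the ratio from 3 to 3.3 would require about 9% loss in that week, which is implausible for this steroid when dry at −18 °C.

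The polymer and dried protein could also retain some hormone. With unchanged haematocrit and similar storage, the retained fraction should be similar and cancel. The labelled standard corrects subsequent losses and ion suppression, while blanks reveal any interfering material leached from the tips.

The analysis should therefore give a second-to-first ratio of about 3, corresponding to roughly 600 and 200 pmol/L, within ordinary assay imprecision.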